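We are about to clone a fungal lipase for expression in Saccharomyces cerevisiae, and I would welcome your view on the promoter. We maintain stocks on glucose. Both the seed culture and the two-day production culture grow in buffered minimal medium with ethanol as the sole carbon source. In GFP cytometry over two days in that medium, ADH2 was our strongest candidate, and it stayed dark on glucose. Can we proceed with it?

Yes, go ahead with ADH2. Ethanol measurements overstate its strength when production relies on a minimal glucose batch running out of sugar, because cells passing through that shift differ from cells grown on ethanol. Your seed and production cultures grow on ethanol throughout, so your reporter measurements already represent the process and cover its duration.

Replace GFP with the lipase, keeping the locus and terminator unchanged, and build your runner-up promoter alongside it. Compare growth and lipase activity at the usual harvest to confirm that the fluorescence translates into product.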